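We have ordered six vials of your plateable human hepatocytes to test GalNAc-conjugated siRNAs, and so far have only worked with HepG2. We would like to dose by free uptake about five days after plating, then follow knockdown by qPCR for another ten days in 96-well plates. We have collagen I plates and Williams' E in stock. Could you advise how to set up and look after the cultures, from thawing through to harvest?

Use confluent sandwich cultures with a long-term maintenance medium, since standard supplemented Williams' E is unreliable over fifteen days. Pilot one vial first.

Thaw at 37°C for under two minutes, tip into 50 mL warm recovery medium and spin at 100 g for ten minutes. Resuspend gently in Williams' E with serum-containing plating supplements. Seed about 50,000 viable cells in 100 µL per collagen well, checking the lot sheet, as they won't divide. Fill perimeter wells with PBS.

Switch to serum-free maintenance medium after four to six hours, overlay with 0.25 mg/mL Matrigel in cold medium by next morning, and feed every day or two.

Uptake depends on ASGPR, which can decline, so compare dosing on days one and five, with and without overlay. Try 0.1 to 1,000 nM for 24 hours, including positive and non-targeting conjugates. Lyse triplicate wells three, seven and ten days after dosing, normalising to two reference genes.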